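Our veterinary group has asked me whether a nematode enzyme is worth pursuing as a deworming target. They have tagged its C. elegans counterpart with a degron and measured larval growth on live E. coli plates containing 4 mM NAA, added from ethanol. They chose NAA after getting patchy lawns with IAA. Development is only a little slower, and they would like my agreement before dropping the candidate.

I should pilot growth on both IAA and water-dissolved potassium NAA before agreeing, with matched solvent controls and untagged worms for each. One auxin can arrest larvae when the other does not, and I cannot assume either is better. Even their slight delay might reflect hunger, since at 4 mM, NAA from ethanol can also give poorer lawns than the aqueous salt, despite supplying the same ion. That evidence is thin, so I will compare identically seeded plates first and feed equal amounts of concentrated bacteria if they differ.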